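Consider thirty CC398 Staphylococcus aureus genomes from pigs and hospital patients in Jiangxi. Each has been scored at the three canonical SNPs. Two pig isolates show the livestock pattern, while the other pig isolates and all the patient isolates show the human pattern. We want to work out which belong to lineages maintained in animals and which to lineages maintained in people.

Begin with how a marker arises. Mutations on one branch pass to its descendants, so the canonical SNPs record descent from the classic livestock ancestor. A different branch that adapts to animals will keep the "human" alleles. China has such a branch, and it includes pig MRSA. Human calls therefore pool human-associated and regional livestock isolates, as does any two-way split of the tree.

Separating them requires finer ancestry, which a recombination-masked core-genome tree provides. But a branch reveals its host only through its sampled members. It follows that Chinese animal genomes must accompany the worker, patient and international references. Susceptible isolates belong there too, since they form most of the regional clade.

Life in animals also leaves other traces. Human-specific immune evasion genes (scn, chp, sak) tend to be lost, while local farm resistance genes are gained, here tet(L) rather than tet(M). Being mobile, these genes can only corroborate ancestry.

We therefore assign regional livestock ancestry when human SNPs, supported animal clustering and an incomplete immune evasion cluster coincide. Human clustering, generally with those genes retained, indicates human association, and other placements outside the classic clade remain unresolved.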